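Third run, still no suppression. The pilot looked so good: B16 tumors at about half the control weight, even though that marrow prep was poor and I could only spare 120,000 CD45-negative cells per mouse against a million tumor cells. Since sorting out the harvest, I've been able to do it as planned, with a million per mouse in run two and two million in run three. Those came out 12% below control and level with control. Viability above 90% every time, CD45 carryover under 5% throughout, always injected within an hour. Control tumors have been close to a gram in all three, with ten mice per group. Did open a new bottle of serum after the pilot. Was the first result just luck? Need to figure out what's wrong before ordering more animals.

My best bet is the dose. Suppression by fresh marrow stroma can be clear near one cell per ten tumor cells, then fade at equal numbers and above. You got about 50% suppression with 120,000 cells, 12% with a million and none with two million, which fits, and means you haven't actually repeated the pilot. Subpopulations may offset one another at high doses, but the cause is unproven and the pattern doesn't hold everywhere. With one run per dose, you need to check it side by side.

Next likeliest is that fixing the harvest changed which cells you recover. CD45-negative marrow is largely erythroid, and viability and CD45 carryover wouldn't reveal a shift. Luck is still possible, and the pilot may overstate the effect. Serum comes last, since the controls haven't moved.

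Before ordering, check that one or two tiny tumors didn't drive the pilot mean, and stain preps from both harvest methods for Ter119, CD31 and PDGFRα.

Then split one prep into 0, 40,000, 120,000, 400,000 and a million cells per mouse, each with a million B16, using ten mice per group, randomized and weighed blind. Make 120,000 your primary comparison. Keep the current serum and add a 120,000 group harvested the old way.

If the low doses work, confirm the best one and use fewer donors from then on. If only the old harvest works, it's composition. If neither does, treat the pilot as unreproduced and stop chasing it.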